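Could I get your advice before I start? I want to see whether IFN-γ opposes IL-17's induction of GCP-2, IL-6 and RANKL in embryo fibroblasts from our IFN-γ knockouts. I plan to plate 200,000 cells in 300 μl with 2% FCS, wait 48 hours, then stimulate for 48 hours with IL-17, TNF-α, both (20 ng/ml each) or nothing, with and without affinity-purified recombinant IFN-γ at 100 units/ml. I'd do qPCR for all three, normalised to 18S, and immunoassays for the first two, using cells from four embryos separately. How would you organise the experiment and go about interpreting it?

These fibroblasts lack the IFN-γ gene but retain its receptor, so they should respond normally to added mouse IFN-γ. The design gives eight conditions per embryo, with RNA and supernatant collected from the same wells.

One concern is that IFN-γ, especially with TNF-α, could reduce cell number or viability in a dense, low-serum culture and so imitate suppression. Explaining a severalfold fall in secreted protein would require substantial cell loss, which should be visible and is unlikely at this dose. Normalising to 18S also largely corrects the RNA measurements for cell number. Replacing the medium at stimulation limits nutrient depletion, and a viability reading at harvest covers the remaining doubt.

The plan is sound as it stands. Run all eight conditions together for each embryo, add the cytokines simultaneously, and dilute supernatants into the assay range. Analyse ΔCt values and log concentrations with embryo as a block. Compare IL-17 against medium, and the combination against TNF-α alone, each with and without IFN-γ. Induction will probably be strongest with both stimuli. A smaller IL-17 effect in the presence of IFN-γ supports antagonism, whereas a similar proportional fall in every condition indicates general suppression. Judge each target separately, since IL-6 need not follow GCP-2, and confine the RANKL conclusion to mRNA.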